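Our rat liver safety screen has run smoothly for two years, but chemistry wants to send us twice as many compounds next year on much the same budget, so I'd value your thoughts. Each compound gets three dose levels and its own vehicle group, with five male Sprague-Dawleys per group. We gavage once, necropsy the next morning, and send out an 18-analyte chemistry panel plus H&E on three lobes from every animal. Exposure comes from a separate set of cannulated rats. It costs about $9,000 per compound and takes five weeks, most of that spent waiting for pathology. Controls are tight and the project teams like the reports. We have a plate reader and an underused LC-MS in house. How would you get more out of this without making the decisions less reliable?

I'd share one vehicle group across three or four compounds and make pathology tiered. Fix everything, but initially read one standard lobe from controls and the top dose, examining the rest when histology or chemistry flags something. Keep five per group and all three doses.

Replace the cannulated rats with tail microsamples from study animals, run on your LC-MS, and bleed controls equally. Trim chemistry to ALT, AST, GLDH, ALP, bilirubin and bile acids, using the plate reader if cheaper. Teams could then have provisional results within a week.

Before switching, reanalyze your two years of data under the reduced design to see whether any decisions change, especially for compounds with lesions but normal enzymes. Then bridge the in-house assays and microsampling on two or three compounds.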